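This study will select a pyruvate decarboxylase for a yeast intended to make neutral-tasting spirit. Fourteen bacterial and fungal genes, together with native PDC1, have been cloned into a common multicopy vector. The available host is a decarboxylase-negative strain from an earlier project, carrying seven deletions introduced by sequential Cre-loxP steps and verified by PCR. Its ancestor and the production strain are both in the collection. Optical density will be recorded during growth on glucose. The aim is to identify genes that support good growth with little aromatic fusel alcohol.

Candidate ranking will begin only after the host has been shown to recover adequately with PDC1. Sequential Cre-loxP steps can rearrange chromosomes without affecting deletion PCRs. Any resulting growth limit would apply to candidates and positive control alike, making unequal enzymes appear equivalent.

1. The wild-type ancestor, the empty-vector host and the PDC1-complemented host will be grown in replicate in the assay medium. Each growth rate, µ, will be estimated from the linear region of ln(OD) against time.

2. Recovery will be reported as R = µ(PDC1 rescue)/µ(wild type). A value around one third, particularly with dissimilar enzymes giving matching rates, will make the host suspect. A value around two thirds or higher may be workable if strong and weak enzymes separate. These are rough guides, because expression and plasmid burden also affect R. A host that recovers well and discriminates will be retained.

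3. Given the strain's history, a replacement will be started in parallel, using Cas9 in the production background. PDC5, PDC6 and ARO10 will be deleted first, the last of these because aromatic by-products matter here. PDC1 will be deleted last, and THI3 will be kept. The strain will be maintained on ethanol and glycerol and cured of guide plasmids. Restoring a single gene in the old host will not substitute for this, since the defect may lie elsewhere.

4. The controls will be repeated in the replacement, and all fourteen candidates will be measured in the accepted host. No candidate will be dropped on data from a suspect strain. Persistent clusters will be examined by assaying extracts.

5. Final selection will weigh growth against ethanol yield and aromatic fusel alcohols, allowing a slower but cleaner enzyme to win.

Evidence that rearrangement causes such limits is thin. Comparing identical plasmids across both hosts will test for a background effect without identifying its cause. Finalists will be retested at the production copy number.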